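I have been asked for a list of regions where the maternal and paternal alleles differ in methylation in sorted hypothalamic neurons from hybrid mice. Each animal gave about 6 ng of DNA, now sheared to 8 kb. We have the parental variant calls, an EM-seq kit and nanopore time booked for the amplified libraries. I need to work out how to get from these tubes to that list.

Each allele needs enough independent molecules linking its CpGs to a parental variant. PCR duplicates add no evidence, so my list depends on how many long strands reach PCR intact.

That makes me wary of the usual denaturation, 20% formamide at 85 °C. Heat probably breaks some long strands, and extra cycles cannot recover a strand broken between its adapters. More formamide will let me use less heat.

After TET2/BGT protection and cleanup, I will elute in 6.6 µL and add 13.4 µL formamide, making about 67%. I will heat at 80 °C for 10 minutes, chill immediately and assemble the 100 µL deamination directly, since APOBEC tolerates the remaining 13.4%. Then I will purify, amplify with KOD One and remove short products.

The evidence for better complexity is limited, so I will first split spare DNA between both conditions, with equal PCR cycles, and compare duplicates and CpG coverage at matched depth. Before testing for allelic differences, I will check conversion on an unmethylated spike-in, deduplicate and assign reads to parents.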